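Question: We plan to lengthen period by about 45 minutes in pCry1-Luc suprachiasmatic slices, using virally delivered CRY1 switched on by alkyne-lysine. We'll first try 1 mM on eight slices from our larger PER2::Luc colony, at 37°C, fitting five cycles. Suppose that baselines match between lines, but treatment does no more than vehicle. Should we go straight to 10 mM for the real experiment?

Best answer: Your negative would come from a system in which a working part carries a reporter enzyme. Such cargo can get in the way of binding even when everything looks ordinary. Microbiologists meet this when a well-expressed bacterial protein is barely delivered into host cells with a reporter on one end, yet gets through with it on the other, possibly because a signal is no longer masked.

Your cargo is luciferase, attached to a protein that CRY1 binds. It may alter that interaction, though other differences between the mice could contribute. Matching baselines say little about sensitivity, and jumping to 10 mM would probably overshoot your target.

Period responses are larger in pCry1-Luc, which leaves PER2 native. On limited evidence, expect nearly an hour at the apparently inactive 1 mM, and around two hours at 10 mM, up to twice the fusion line's response. So try 1 mM in pCry1-Luc next, alongside vehicle and 5 mM. Plan for a cautious 0.6 h effect, which takes 15 slices per group if the SD is 0.5 h. Confirm that the lengthening lasts several cycles and reverses on washout.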